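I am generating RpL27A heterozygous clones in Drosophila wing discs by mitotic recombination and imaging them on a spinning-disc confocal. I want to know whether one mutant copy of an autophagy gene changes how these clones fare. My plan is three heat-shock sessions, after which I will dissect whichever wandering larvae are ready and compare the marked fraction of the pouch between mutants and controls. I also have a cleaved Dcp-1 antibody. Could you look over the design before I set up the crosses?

Sex the larvae before dissection and compare genotypes within one sex. Minute cells cover substantially less of the pouch in males than in females, with mitotic recombination as well as flip-out clones. If you take whichever larvae are ready, a mutant sample that happens to be rich in females will look rescued, and one rich in males will look enhanced.

1. Choose one sex, or dissect and stain males and females in separate tubes.
2. Include controls of that sex in all three sessions, because coverage also shifts between heat shocks.
3. Divide loser area by pouch area for each disc, and compare it with controls from the same session.
4. Image the full depth, since dying cells tend to lie basally. Score the Dcp-1-positive fraction of loser cells within about 8 µm of winners, and separately in clone centres.

Border death shows no detectable sex difference, so low male coverage does not establish stronger competition. Read your mutant in the same way: lower coverage with unchanged border death suggests a growth difference.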